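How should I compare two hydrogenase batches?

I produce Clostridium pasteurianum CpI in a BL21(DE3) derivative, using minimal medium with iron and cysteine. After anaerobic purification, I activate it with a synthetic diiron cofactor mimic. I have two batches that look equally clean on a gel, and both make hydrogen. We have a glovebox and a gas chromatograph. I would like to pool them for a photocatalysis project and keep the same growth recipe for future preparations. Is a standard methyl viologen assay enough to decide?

Yes, it is. The extra work sometimes needed with BL21 concerns [NiFe]-hydrogenases, whose maturation depends on nickel that this host imports inefficiently. Experience with those enzymes is mixed, so their growers should verify the dose over a range from 1 to 100 µM or beyond. CpI is an [FeFe] enzyme, and you complete its active site with a diiron compound after purification. Nickel plays no part, so proceed normally.

1. Measure both protein concentrations with the same method and standard. Any error here passes straight into the comparison.

2. Activate equal amounts side by side in the glovebox, with the same cofactor excess and incubation time. Remove unbound cofactor on a desalting column.

3. Prepare sealed vials of anaerobic buffer. A common mixture is 100 mM potassium phosphate at pH 6.8, 10 mM methyl viologen and 100 mM fresh sodium dithionite. Take the most care over excluding oxygen, because a leak can make a good batch look poor.

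4. Bring the vials to your usual assay temperature and start the reaction with diluted enzyme. Use three vials per batch, plus blanks without protein.

5. Sample the headspace at several early times. Convert peak areas to µmol of H2 with gas standards, allowing for the fraction of headspace injected.

6. Fit the linear portion, subtract the blank rate, and divide by the milligrams of enzyme in the vial. This gives µmol of H2 per minute per milligram.

7. Repeat with half as much enzyme. The specific activity should stay the same, and if it rises, dilute further.

Pool the batches if they agree within your normal assay scatter and are active enough for the project. If one is clearly weaker, look at oxygen exposure, iron-sulfur cluster content and the activation step. Otherwise, freeze anaerobic aliquots and keep your present growth recipe.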